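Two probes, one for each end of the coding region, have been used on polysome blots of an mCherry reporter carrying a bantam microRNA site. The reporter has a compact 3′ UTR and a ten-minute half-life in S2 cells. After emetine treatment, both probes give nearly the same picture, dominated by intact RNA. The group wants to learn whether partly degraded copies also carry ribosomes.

A blot counts molecules at different stages of life. Suppose N intact molecules enter decay at rate kN, where k = ln 2/half-life, and each survives as a fragment for a short time τ.

While transcription holds N constant, there are kNτ fragments, or only kτ per intact molecule. Intact RNA can therefore dominate even if all decay happens on ribosomes.

Without transcription, N shrinks as 2^(−t/half-life). The fragments now come from an earlier, larger pool. Once t exceeds τ, summing the entries over the preceding τ gives e^(kτ) − 1 fragments per intact molecule, which always exceeds kτ. Further waiting in this idealized picture only loses signal. One half-life, which costs half the intact RNA, is a practical compromise.

Accordingly, give actinomycin D at 5 µg/mL twenty minutes before harvest, and add emetine at 100 µg/mL ten minutes before harvest to lock ribosomes in place. Repeat the gradients, seeking shortened polysomal RNA visible only with the 3′ probe.

Experimental support is narrow, so also run a five-minute gap and emetine alone, and keep the best fragment ratio with readable signal.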